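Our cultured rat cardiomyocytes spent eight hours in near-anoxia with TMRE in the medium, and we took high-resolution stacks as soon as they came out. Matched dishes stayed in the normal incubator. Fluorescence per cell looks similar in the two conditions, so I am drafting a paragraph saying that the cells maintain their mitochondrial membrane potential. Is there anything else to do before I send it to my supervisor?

Inspect the mitochondria for bright puncta first. In hypoxic worms, TMRE labels protein aggregates, whose fluorescence can disguise a fall in potential. Your cells may or may not behave likewise.

If puncta are absent, skip exclusion. Otherwise, remove them, plus a margin of one resolution width, from a mask that includes faint mitochondria, treating both conditions identically. Compare background-subtracted medians of what remains in individual slices with same-day controls, and tally puncta separately. Because polarized fragments can resemble aggregates, present results with and without removal, and check that FCCP eliminates the remaining signal.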